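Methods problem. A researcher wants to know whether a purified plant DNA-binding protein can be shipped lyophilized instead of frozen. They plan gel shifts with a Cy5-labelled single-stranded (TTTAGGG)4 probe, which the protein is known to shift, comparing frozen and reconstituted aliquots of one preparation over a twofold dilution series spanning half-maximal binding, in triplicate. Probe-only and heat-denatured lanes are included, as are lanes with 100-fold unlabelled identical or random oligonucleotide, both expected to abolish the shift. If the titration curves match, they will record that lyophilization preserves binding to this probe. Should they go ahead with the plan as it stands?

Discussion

Start from the claim to be recorded, which is that lyophilization preserves binding to one probe. The experiment must be able to reveal a loss of activity, and it must not create or conceal a difference between the two aliquots.

First consider sensitivity. Saturating protein could hide extensive damage, but this series spans half-maximal binding in twofold steps. Losing half the active protein would displace the curve by a whole dilution, which triplicates should resolve. That holds even if the probe concentration exceeds the dissociation constant, because the midpoint still depends on how much protein is active.

Next consider the competitors. Abolition of the shift by random oligonucleotide would undermine a claim of telomere specificity, but no such claim is being made. It is the expected behaviour here and is consistent with general affinity for single-stranded DNA. The probe-only and heat-denatured lanes adequately tie the shift to folded protein.

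The probe itself may change on standing, since four TTTAGGG repeats can fold into a G-quadruplex, especially in potassium. Folding could reduce the fraction available for binding and move the apparent affinity. However, the protein is already known to shift this probe, and both titrations encounter the same DNA under the same assay conditions. Any folding acts on both curves and would not make inactive protein appear active.

Finally, a dried protein can take up moisture or deteriorate during a long, hot journey. That bears on packaging and shelf life, whereas the proposed conclusion concerns survival of drying and reconstitution, the step that must work for dry shipment to be possible at all. Using aliquots of one preparation isolates that comparison, and the wording stays within what is measured.

The answer is yes, they should proceed as planned. Matching curves would support their statement with high confidence, to the resolution of the titration.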